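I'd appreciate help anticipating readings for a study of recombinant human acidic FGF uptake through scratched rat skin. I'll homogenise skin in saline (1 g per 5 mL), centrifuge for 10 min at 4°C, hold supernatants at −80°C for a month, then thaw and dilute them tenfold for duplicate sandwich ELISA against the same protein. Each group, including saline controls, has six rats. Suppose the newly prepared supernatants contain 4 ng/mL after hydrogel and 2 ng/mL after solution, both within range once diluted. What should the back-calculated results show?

A sandwich ELISA responds to soluble protein that still presents both antibody epitopes, so the first question is whether storage removes that recognition. Acidic FGF is only marginally stable near body temperature without heparin, and a saline skin extract contains proteases. However, proteolysis and unfolding are slow in the cold and practically stop at −80°C, leaving one freeze and thaw as the main exposure. Erasing the difference would require the hydrogel samples to lose half their protein while the solution samples lost none. With thawing on ice and prompt assay, any loss should be modest and similar in these nearly identical extracts.

The antibodies could also recognise native rat FGF1, which closely resembles the human protein. If no applied protein entered the skin, both treated groups would read like the saline controls, which need not be zero. Any native contribution should be similar across equally scratched groups, so those controls measure it directly. If the stated concentrations refer only to human protein, this background would raise both readings while preserving the 2 ng/mL difference.

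Skin components or residual gel might instead mask the signal. FGF bound to pelleted matrix would affect recovery from the tissue, but the stated concentrations are already in the supernatant. Extraction followed by tenfold dilution leaves tissue constituents roughly fiftyfold diluted, making substantial masking unlikely.

The wells should therefore read about 0.4 and 0.2 ng/mL, back-calculating to about 4 ng/mL for hydrogel and 2 ng/mL for solution, perhaps slightly lower after handling. At a nominal 5 mL per gram, these correspond to roughly 20 and 10 ng of extractable FGF per gram of skin. The approximately twofold difference should survive storage, with the excess over saline controls representing the applied protein.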